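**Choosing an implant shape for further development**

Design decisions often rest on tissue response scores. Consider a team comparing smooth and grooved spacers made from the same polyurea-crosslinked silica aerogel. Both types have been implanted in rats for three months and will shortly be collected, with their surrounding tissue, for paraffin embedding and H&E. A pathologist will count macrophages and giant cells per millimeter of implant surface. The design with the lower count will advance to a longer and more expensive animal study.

The ranking depends on keeping the spacer on the slide, so the sections should be mounted on glass coated with egg albumin. Although this aerogel comes through processing and microtomy, it readily separates from silane, poly-L-lysine and Superfrost slides early in staining. It leaves a space of its own shape and may carry away the very cells being counted. A design could therefore win because more of its adherent cells were lost. Albumin-coated glass can retain the material all the way to coverslipping.

1. At collection, record the presence, dimensions and condition of each spacer, so that later losses can be traced to preparation.
2. Process the specimens into paraffin, together with a piece of unimplanted aerogel.
3. Write "egg albumin-coated glass" on the histology request. Polymethylmethacrylate embedding with plastic slides also retains the implant, but the plastic's refractive index impairs light microscopy.
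4. Cut at 5 µm, allowing extra sections for uneven cuts through the hard material.
5. Stain a trial section and the unimplanted control before the batch. The evidence for albumin is slight, and its failure rate is unknown.
6. Examine these slides before dewaxing and again once coverslipped. Aerogel missing at the outset points to cutting or transfer, while aerogel lost afterward points to adhesion. Resolve either fault before continuing.
7. Give the pathologist the control and the name of the coating. Aerogel takes up some stain by itself and can show striations, darker patches and areas out of focus.
8. Count cells along intact interfaces. Where there is a gap, recut onto albumin. If that is impossible, score the surrounding tissue and mark the implant area and disrupted interface as not assessable.

For each animal, divide the cell count by the length of assessable interface. Compare the designs on these values, and report how much interface was excluded in each group.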